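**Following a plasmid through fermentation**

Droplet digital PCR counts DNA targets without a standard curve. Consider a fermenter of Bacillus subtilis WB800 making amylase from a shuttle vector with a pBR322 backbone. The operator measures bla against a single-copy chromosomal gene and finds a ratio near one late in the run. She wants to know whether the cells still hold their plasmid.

The host is WB800, which already has chromosomal bla within an integrated pBR322 derivative, alongside ColE1, cat, and partial tetA. Plasmid-free cells should therefore give a ratio near one. Targeting the amylase cassette instead cannot settle matters, because the vector can recombine into that region and still confer resistance.

Miniprep reactor isolates and untransformed WB800 after lysozyme treatment (1 mg/mL, 30 minutes, 37 °C). Compare intact and restricted DNA with the starting vector, requiring free plasmid and all predicted fragments in the isolates only. For future monitoring, choose a host without vector remnants, such as KO7.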